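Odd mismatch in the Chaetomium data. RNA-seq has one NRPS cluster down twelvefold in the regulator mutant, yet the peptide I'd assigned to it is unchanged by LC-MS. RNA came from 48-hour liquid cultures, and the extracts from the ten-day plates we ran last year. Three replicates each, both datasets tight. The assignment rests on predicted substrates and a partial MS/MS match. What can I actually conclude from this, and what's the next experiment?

You can conclude that the cluster's expression depends on the regulator in 48-hour liquid culture, and that the peptide's accumulation on ten-day plates doesn't. Those findings don't conflict, and they neither confirm nor refute your assignment.

The likeliest explanation is the culture difference, since the regulator may not matter on that agar, or the mutant may catch up by day ten. Next is a wrong assignment, as substrate predictions are unreliable for fungal NRPSs. Less likely, the remaining transcript is enough because precursor supply limits production.

I'd measure RNA and peptide from the same cultures. Grow both strains in liquid, sampling at two, four and seven days, and on cellophane-covered plates, sampling at three, six and ten days, with three or four replicates. If last year's agar was richer than your broth, run plates of both recipes, since a rich medium can sometimes bypass the need for a regulator. Split each sample between RT-qPCR and LC-MS, include the medium in the extraction and normalize to biomass.

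If transcript and peptide fall together in some conditions but not others, the regulation is conditional. If the peptide accumulates normally while the transcript stays low throughout, suspect the assignment and look for other features depleted in the mutant. Either way, deleting the NRPS is the decisive test, so start that construct now. If transformation is difficult, heterologous expression in Aspergillus is the fallback.

Today, check the raw counts for all your NRPS genes. A well-expressed, unchanged one with suitable modules is a rival candidate.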